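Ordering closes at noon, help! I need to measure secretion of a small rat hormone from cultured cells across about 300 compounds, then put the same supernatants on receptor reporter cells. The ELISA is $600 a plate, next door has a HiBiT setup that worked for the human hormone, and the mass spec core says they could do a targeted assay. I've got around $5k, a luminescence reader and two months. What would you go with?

Order the ELISA, provided it's validated for the rat hormone in culture medium. It leaves the hormone native for your reporter cells. HiBiT is cheaper per well, but needs a new construct, and tagging a small hormone can alter processing or abolish receptor activation even if the human version worked.

I'd buy seven plates from one lot ($4,200), leaving $800 for reporter reagents. Before ordering, confirm delivery time and access to an absorbance reader, usually at 450 nm.

1. Use one plate to establish dilution, collection time and spike recovery, and check that a known stimulus gives a clear response.
2. Screen on four plates, with 75 compounds each in single wells, typically at 10 µM and 0.1% DMSO. That leaves 21 wells per plate for standards and controls.
3. Use the last two to retest about 15 hits in triplicate and run dose responses on the best few.

Split supernatants at harvest so each assay gets its own aliquot, and check viability, since dying cells can leak hormone. Include compound-only controls on the reporter cells, because the compounds carry over.

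If no suitable rat kit can arrive in time, use HiBiT. Try two tag positions and check receptor activation against untagged rat hormone before screening, since a fusion can be secreted and glow yet be inactive. Mass spec is best saved for a few hits if you need to distinguish processed forms.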